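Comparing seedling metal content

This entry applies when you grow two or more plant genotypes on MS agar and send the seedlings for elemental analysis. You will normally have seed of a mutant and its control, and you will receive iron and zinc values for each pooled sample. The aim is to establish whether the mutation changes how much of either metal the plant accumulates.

1. Prepare standard MS from individual salts. Bought powder can include citrate (50 µM in one product), which the standard formula lacks. This chelator can reduce seedling iron and open a zinc gap between genotypes.
2. Check your supplements for citrate, because elemental analysis of the medium cannot detect it.
3. Divide the batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. Bring each to pH 5.7 with KOH so that acidity is matched, then add agar and autoclave.
4. Sow every genotype on every medium. Sharing a plate cancels nothing when genotypes respond differently.
5. Collect at least three pools of about 200 seedlings per combination on day 10. Match ages, since differences can emerge later without citrate.
6. Calculate mutant-to-control ratios and test the genotype-by-citrate interaction. The supporting evidence is narrow, so this is your check that citrate matters for your lines.
7. Record the medium's source and citrate level, and call a citrate-dependent difference conditional, as it may reflect a real defect.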